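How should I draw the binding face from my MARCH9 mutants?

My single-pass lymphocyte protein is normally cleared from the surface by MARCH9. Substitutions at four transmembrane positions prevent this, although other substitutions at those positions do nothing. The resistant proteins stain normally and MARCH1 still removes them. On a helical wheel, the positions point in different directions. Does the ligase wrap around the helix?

There may be no binding face. Scattered hits that depend on what you introduced suggest interference, which can be ligase-specific. At a recognition site, nearly every nonpolar or weakly polar change should hurt, with further effects three, four and seven positions away.

The deciding experiment is to turn the whole hydrophobic stretch into equal-length polyvaline, leaving its anchors, flanks and tail lysines alone. Provided it assembles and reaches the surface normally, compare it with wild type and a resistant tail truncation. Score each as 1 − (log P − log B)/(log M − log B), where P, M and B are geometric mean staining with MARCH9, without it and in cells lacking your protein.

If MARCH9 still clears it, those side chains were dispensable. Try polyleucine to cover native valines, and scan both flanks. If only MARCH1 clears it, you have support for a sequence requirement and can try restoring residues.

Nobody knows how common interference is, so hold the drawing until you have tested your own protein.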